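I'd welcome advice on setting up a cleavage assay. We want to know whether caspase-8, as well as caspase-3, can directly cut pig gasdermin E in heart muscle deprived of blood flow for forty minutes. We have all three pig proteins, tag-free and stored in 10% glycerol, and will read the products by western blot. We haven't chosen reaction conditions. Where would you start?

You are about to choose one set of conditions for two different enzymes, and what suits the familiar one may make the other look defective. Electrophysiologists meet this with artificial membranes: an oil pretreatment that works for pure lipid can leave a lipid-polymer blend leaky, possibly by disturbing its seal, and the polymer risks taking the blame.

Your tempting default is pH 7.4, but heart muscle acidifies without blood flow, so you could overlook a direct route. On limited evidence, caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, at caspase-3's own site, Asp270, and seems to bypass caspase-3 in acidified melanoma cells. Whether pig proteins agree needs testing.

Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust portions to pH 7.4, 7.0 and 6.5 at 37 °C. Follow 2 µM substrate for two hours with and without 100 nM enzyme, and extend the range if the muscle's measured intracellular pH falls lower.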